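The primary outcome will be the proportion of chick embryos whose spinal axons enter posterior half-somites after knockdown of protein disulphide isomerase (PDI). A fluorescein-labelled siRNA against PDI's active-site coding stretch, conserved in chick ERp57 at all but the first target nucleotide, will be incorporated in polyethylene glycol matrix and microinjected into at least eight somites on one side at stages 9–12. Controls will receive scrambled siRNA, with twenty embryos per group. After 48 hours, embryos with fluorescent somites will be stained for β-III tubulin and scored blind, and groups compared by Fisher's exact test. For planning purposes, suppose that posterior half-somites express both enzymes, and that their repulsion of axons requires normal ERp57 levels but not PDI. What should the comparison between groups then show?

If PDI is dispensable for repulsion, I would expect a perfectly specific knockdown to leave axons confined to anterior half-somites. So I need to ask whether this siRNA can distinguish PDI from ERp57.

The only mismatch is at the first target nucleotide, which lies opposite the 3′ end of the guide strand. Recognition and cleavage depend mainly on the seed, at guide positions 2–8, and on pairing around positions 10–11. Both match ERp57 perfectly. A terminal mismatch would have to abolish most silencing to protect that transcript, whereas it usually costs very little. I therefore expect ERp57 to fall along with PDI in cells that take up the siRNA. Chance partial matches to other genes are a much smaller concern, and the scrambled control would not reveal this cross-silencing because it targets neither enzyme.

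Patchy delivery could limit the effect, but repulsion is stipulated to need normal ERp57 levels, and eight or more injected somites give each embryo several opportunities to show a defect.

Given effective delivery, I expect more siRNA-treated embryos than controls to show axons entering posterior half-somites on the injected side. The exact proportion is unpredictable, but as an illustration, ten of twenty against one of twenty would be clearly significant. That result would reflect ERp57 loss while falsely appearing to implicate PDI. I would use two siRNAs against divergent or untranslated regions of PDI, measure both proteins, and test rescue with siRNA-resistant constructs. Under these assumptions, PDI-specific siRNAs should resemble controls, and resistant ERp57 should rescue the original defect.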